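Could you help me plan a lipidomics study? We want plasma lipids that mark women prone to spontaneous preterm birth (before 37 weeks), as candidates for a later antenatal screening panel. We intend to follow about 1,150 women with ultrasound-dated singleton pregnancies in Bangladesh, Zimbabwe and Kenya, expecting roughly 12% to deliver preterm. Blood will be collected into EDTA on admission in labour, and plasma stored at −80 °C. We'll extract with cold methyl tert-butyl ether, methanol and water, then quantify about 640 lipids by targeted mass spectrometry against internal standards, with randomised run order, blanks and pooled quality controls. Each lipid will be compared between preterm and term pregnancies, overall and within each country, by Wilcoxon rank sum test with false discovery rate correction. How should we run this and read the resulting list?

The measurement reflects circulating lipids at the moment of the blood draw. Because that moment is admission in labour, every preterm sample is taken before 37 weeks and essentially every term sample afterwards. Maternal triglycerides rise roughly two- to threefold across pregnancy, and many phospholipids and sphingolipids change too. A gap of around four to six weeks could plausibly shift many species by 10 to 20%, comparable to the hoped-for markers.

If no lipid marked predisposition at all, about 140 preterm and 1,010 term samples would still probably yield a convincing list, including lower triglycerides in the preterm group. It could replicate in all three countries, since each shares the same timing difference. Quality controls and false discovery correction cannot remove it, and adjustment for gestational age cannot rescue it, because the groups do not overlap.

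Labour adds a second problem. Although both groups are labouring, infection or other acute triggers of preterm labour can alter lipids in ways that were absent weeks earlier, when screening would occur.

As designed, the list would describe preterm versus term labour, inseparably mixed with stage of pregnancy, and should not be read as susceptibility markers. Blood should instead be drawn before labour in a fixed window, such as 20 to 24 weeks, with spontaneous preterm cases compared against term controls matched on site and sampling week. The analytical workflow can stay. If labour samples must be used, add gestation-matched samples from women who later deliver at term, and confirm any candidates in antenatal plasma.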